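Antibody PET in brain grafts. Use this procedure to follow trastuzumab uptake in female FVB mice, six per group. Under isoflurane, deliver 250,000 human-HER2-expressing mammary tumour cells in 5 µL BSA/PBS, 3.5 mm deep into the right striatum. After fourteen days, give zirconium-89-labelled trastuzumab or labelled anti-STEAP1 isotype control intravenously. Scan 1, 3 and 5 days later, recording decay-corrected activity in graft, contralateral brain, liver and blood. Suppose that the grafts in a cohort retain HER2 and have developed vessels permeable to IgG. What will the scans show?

Antibody PET was established largely in tumours outside the brain. It relies on vessels that admit IgG, accessible antigen, and an antibody that circulates for days. Normal brain lacks the first property, but these grafts are stated to have both permeable vessels and HER2. Trastuzumab does not appreciably bind mouse ErbB2, so normal tissues provide little antigen sink, and zirconium-89, with its 78-hour half-life, stays in cells after internalisation and suits a five-day study.

The injection could leave a leaky track that inflates graft uptake. However, leakage from a fine needle wound largely subsides within two weeks, and the track is small. To explain selective uptake, it would also have to retain trastuzumab in preference to the isotype control, although both groups had the same surgery. Any residual leak could add a little to both signals without producing that difference.

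A graft only a few millimetres across will also lose apparent activity through partial-volume averaging. This lowers absolute values in both groups but should preserve their order.

The scans should show a distinct trastuzumab focus in the right striatum, increasing from day 1 to day 3 and remaining high or rising further by day 5. The control should show some passive graft uptake, with the gap widening over time to a roughly severalfold advantage for trastuzumab. Contralateral brain should remain low with both antibodies, blood activity should fall, and liver should show appreciable, broadly similar uptake in both groups. The excess over control in the graft represents HER2-specific retention.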